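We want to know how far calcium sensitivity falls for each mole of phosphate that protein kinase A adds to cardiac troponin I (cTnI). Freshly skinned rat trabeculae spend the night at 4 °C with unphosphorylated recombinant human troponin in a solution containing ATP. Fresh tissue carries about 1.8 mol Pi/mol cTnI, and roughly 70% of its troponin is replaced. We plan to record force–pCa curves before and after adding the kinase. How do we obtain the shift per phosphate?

The shift must be divided by the phosphate gained, so begin by deriving the starting level.

After exchange, a fraction f of cTnI is recombinant. If the native remainder keeps its original phosphorylation P, and the incoming protein acquires a level R, then:

Starting level = (1 − f) × P + f × R.

Assuming R = 0 gives 0.3 × 1.8 = 0.54. However, fresh muscle probably retains kinases that phosphorylate incoming troponin, even at 4 °C without added cAMP. The total can approach 0.9, and since even singly phosphorylated cTnI can lower calcium sensitivity, part of your response may already be spent.

Both terms must approach zero. Inhibitors leave the first untouched, while dephosphorylating beforehand allows all night for phosphate to return. It follows that dephosphorylation must come last.

1. Finish the exchange and mount the trabecula.
2. Remove ATP with three washes in rigor buffer containing, in mM, 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA and 1 DTT.
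3. Wash three times in that buffer with 1 mM MnCl₂ and no EGTA, which would bind the manganese.
4. Add 3,000 units/mL lambda phosphatase for one hour at room temperature.
5. Give three ten-minute washes in relaxing solution, set sarcomere length and immediately record the baseline.
6. Apply the kinase and record again.

Run Phos-tag Western blots of fresh, exchanged, dephosphorylated and kinase-treated samples, plus a time-matched control without kinase. Include standards for both species, because monophosphorylated human cTnI comigrates with unphosphorylated rat cTnI. Calculate (1P + 2 × 2P)/(0P + 1P + 2P) from band intensities, aiming for a baseline below 0.1. Divide each trabecula's pCa50 change by the measured phosphate gain.

The overnight kinase activity is inferred from limited evidence, so check whether your exchanged samples exceed 0.54. Other myofilament proteins also lose phosphate, so the slope may include their contributions.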